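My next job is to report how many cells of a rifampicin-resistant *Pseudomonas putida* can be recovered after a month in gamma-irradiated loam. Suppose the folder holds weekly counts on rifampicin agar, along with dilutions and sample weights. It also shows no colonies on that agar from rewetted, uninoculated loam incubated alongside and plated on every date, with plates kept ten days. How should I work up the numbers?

The usual first move is to convert colonies directly into CFU per gram, and here that is right. Irradiated soil can still harbor live organisms, which matters when they form colonies on the counting plates and get mistaken for the inoculant. These counts come from selective agar on which the incubated control loam yields nothing, and I am asked only about recoverable inoculant. I'll divide each count by the volume plated, multiply by the dilution factor and extraction volume, divide by soil mass, and report the result as recoverable *P. putida*.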